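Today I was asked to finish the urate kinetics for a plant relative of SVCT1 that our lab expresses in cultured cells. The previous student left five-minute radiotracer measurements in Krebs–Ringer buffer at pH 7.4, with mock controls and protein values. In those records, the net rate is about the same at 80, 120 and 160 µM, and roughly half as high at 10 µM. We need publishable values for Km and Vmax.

A saturation curve defines both constants only when dissolved substrate reaches well above Km. With urate, that becomes difficult for low-affinity carriers such as SVCT1, which need millimolar concentrations. There the remedy is pH 10 buffer, once a tracer comparison has confirmed tolerance, because SVCT1's five-minute urate uptake is about the same as at neutral pH.

My carrier has already levelled off by 80 µM and is half saturated at around 10 µM. Its entire curve fits within the range that dissolves at pH 7.4. Raising the pH would gain me nothing, and SVCT1's tolerance would not establish how a relative responds. The ordinary assay is the right one.

1. I'll make fresh labelled urate solutions at 1, 2.5, 5, 10, 20, 40, 80 and 160 µM in the existing buffer, giving me points on both sides of the likely Km.
2. I'll follow uptake over time at the lowest and highest concentrations. I'll keep five minutes if accumulation is linear and little substrate has left the medium.
3. I'll incubate expressing and mock cells side by side, stop uptake with ice-cold washes, and measure lysate counts and protein. I'll also count a sample of each dosing solution.
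4. I'll divide cellular counts per milligram per minute by medium counts per microlitre, then subtract mock clearance at each concentration.
5. I'll multiply that net clearance, in µL/mg/min, by concentration in µM to obtain pmol/mg/min.
6. I'll fit v = Vmax × S/(Km + S) by nonlinear regression, inspect the residuals and confirm that Km falls well below my top concentration.
7. I'll repeat the series with independent cell preparations so that the confidence intervals reflect day-to-day variation.

I can then report both constants directly as pH 7.4 values, along with the incubation time and concentration range.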